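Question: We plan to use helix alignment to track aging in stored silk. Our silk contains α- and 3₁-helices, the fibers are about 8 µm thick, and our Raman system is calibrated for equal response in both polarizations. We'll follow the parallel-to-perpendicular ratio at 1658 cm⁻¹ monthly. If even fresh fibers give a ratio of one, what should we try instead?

Best answer: Most people would suspect polarization bias in the optics, but your calibration covers that.

I'd look at the fact that your marker lumps two populations together. When populations behave differently, their combined score can conceal a large effect in either. In plants, for instance, a single disease rating understates a resistance gene that reduces yellowing but leaves the foliage curled.

Your second population could go beyond masking the first and subtract from it. Axial α-helices favor parallel polarization at 1658 cm⁻¹, while 3₁-helices favor perpendicular. They can probably mimic randomness together, although the evidence is thin, and you might give up on alignment that is really there.

So fit the helical bands at 1266, 1241 and 1416 cm⁻¹ too, treating both spectra jointly. If 1266 and 1416 are clearly polarized, you have oriented helices, and can test whether those bands change in storage. Don't use 1241 alone, as it includes β-sheet. Treat the helices as random only if all these ratios are also close to one, with small uncertainties.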